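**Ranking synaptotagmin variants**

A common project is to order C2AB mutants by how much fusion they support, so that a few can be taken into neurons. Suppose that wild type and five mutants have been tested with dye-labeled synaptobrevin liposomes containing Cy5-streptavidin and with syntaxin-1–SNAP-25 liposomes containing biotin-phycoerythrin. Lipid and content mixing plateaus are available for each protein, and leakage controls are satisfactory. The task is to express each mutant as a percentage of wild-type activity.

Dividing by the wild-type plateau assumes that amplitude tracks fusion. In C2AB-stimulated reactions, however, both amplitudes can depend strongly on which population bears which probes. A mutation might alter that dependence, so it cannot be assumed to cancel in a ratio.

Establish the ranking twice. Prepare a reciprocal pair in which the syntaxin-1–SNAP-25 vesicles receive the lipid dyes and Cy5-streptavidin and the synaptobrevin vesicles receive biotin-phycoerythrin. Verify that each batch resembles its counterpart in diameter, lipid concentration, incorporated protein and probe spectra before and after detergent. Assay all six proteins with both pairs in parallel, retaining the leakage protection, and repeat with new reconstitutions.

Tabulate the two arrangements separately. Where they agree, calibrated lipid and content signals can support a comparison of fusion. Where the gap exceeds the scatter between preparations, neither value nor their mean is an extent of fusion, and no general correction exists. A mutant that is weak in both arrangements is a better-supported choice for neuronal work than one whose rank changes with the labeling.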